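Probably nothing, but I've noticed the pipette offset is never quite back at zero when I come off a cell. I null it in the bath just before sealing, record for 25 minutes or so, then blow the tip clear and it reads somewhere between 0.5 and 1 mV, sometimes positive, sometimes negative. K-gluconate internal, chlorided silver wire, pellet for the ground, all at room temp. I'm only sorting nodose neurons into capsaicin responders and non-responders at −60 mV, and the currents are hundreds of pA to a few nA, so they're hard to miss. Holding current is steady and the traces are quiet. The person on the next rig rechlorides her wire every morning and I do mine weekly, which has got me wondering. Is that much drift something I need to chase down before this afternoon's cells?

No, that's normal, so go ahead with this afternoon's cells. A drift of 0.5 to 1 mV over 25 minutes is a good result, and the fact that it goes in either direction suggests ordinary small changes at the tip and electrodes.

It also can't affect your classification. Capsaicin currents reverse near 0 mV, so a 1 mV error at −60 mV changes the driving force by less than 2%. That won't turn a response of hundreds of pA into a non-response.

Weekly rechloriding is evidently enough for your wire. Daily is a harmless habit, and some holders scrape the coating off faster than others. I'd only redo yours early if you start seeing shifts of several millivolts per recording, an offset that creeps while the pipette sits in the bath, or bare silver showing through. In that case, 15 to 30 minutes in bleach and a good rinse usually sorts it out.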